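Why would a boiled enzyme help a hungry insect? Leaf beetle larvae that cannot digest plant cell walls survive better when fed the missing enzyme. Yet boiled enzyme or unrelated protein also helps somewhat, probably as accessible food. Testing against vehicle alone lumps together what a substance does specifically and what anything like it would do.

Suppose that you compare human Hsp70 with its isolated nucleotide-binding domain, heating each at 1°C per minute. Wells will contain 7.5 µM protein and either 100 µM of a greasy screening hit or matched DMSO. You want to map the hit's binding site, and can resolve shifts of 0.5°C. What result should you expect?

This design also sets something against nothing, so ordinary effects will count as specific ones.

| Role | Larvae | Hsp70 |
|---|---|---|
| Agent | Enzyme | Hit |
| Claimed action | Catalysis | Filling a pocket |
| Probable background | Nutrition | Weak hydrophobic contacts |
| Revealing control | Unrelated protein | Detergent |

Even without a specific site, you may see full-length protein melt 1–2°C higher while the fragment stays put, and wrongly place a pocket in the missing region. The detergent CHAPS can produce just that pattern. The analogy cannot predict your shift, however. Detergents also lower melting temperatures, and laboratories report differing results.

**What to do**
- Run 100 µM CHAPS on both constructs with matched DMSO, and check the direction and size of each shift. If it mimics the hit, the scans establish no site.
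- Test saturation by surface plasmon resonance, diluting twofold from about 200 µM if solubility allows, with a known ligand as positive control.
- Assign a domain only if binding saturates with plausible stoichiometry and the construct comparison agrees.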